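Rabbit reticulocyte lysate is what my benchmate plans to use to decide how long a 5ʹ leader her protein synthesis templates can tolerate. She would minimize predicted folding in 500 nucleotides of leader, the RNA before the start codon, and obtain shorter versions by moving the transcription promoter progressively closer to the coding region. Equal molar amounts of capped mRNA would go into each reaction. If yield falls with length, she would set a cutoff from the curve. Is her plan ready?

It needs revising, since moving the promoter discards particular sequences and gives each RNA a different beginning. Design has a large effect in a budding yeast reporter: extending a predicted unstructured leader from 50 to 500 nucleotides depresses translation about eightfold in a series like hers, and about twofold when the cap end is constant and known repressive cytosine-rich motifs are absent. Should anything comparable happen in lysate, her cutoff would be needlessly short.

She should preserve the first 50 nucleotides and the start codon's neighboring bases, extending between them with minimal folding and no upstream start codons. She also needs a separately designed 500-nucleotide leader with only those ends in common, because the yeast motif list cannot vouch for a mammalian system.

"Do we actually know why the yeast designs behave so differently?" she may wonder.

The cause is unsettled. A buildup of cytosine-rich motifs is the favored explanation, but different sequences beside the cap could also alter ribosome recruitment. Either way, she should compare the long pair first, redesign if yields differ, and otherwise vary their shared composition biases at that length before choosing a cutoff.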